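When a score responds to two traits, a group can rank highly on the strength of the wrong one.

Brain waves crossing a coarse recording grid appear too fast, probably because averaging cancels local delays that point in different directions. Intricate waves are inflated most, so one condition can outpace another merely by having more fine structure.

Similarly, unequal RNA output from the two X chromosomes is read as a sign that most cells use one copy. Yet some samples are lopsided on other chromosomes too, perhaps through contamination, and their skew is overstated.

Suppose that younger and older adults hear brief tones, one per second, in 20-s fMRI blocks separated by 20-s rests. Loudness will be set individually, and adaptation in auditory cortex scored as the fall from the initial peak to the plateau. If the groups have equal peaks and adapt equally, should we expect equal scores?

This score, too, may have a second input, which would separate otherwise equal groups. The counterpart of wave intricacy or widespread imbalance is the undershoot after each tone, which subtracts from later responses while largely sparing the first peak. Whichever group undershoots less will tend to hold a higher plateau and seem to adapt less. The analogies cannot say which group that is.

Because undershoots accumulate, equal peaks and equal adaptation do not guarantee equal scores. Measure the transient at 4–6 s after onset, the sustained response at 12–20 s, and the offset, where the undershoot is exposed, at 26–30 s. A lopsided RNA sample can be discarded, but undershoot is normal physiology, so compare sustained responses in subgroups matched on offset. Treat altered adaptation as credible only if a gap persists with comparable transients and offsets.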